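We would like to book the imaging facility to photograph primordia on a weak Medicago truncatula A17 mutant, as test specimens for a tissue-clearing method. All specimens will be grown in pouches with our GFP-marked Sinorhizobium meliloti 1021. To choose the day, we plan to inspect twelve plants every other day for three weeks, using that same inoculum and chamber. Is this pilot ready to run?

A time course with a single stock organism includes that organism's quirks. Here, 1021 is an imperfect partner for A17, and may hold a weak mutant back by days even when wild type develops on time. That misleads people who use the delay to say at which stage the gene acts.

You need only to know when primordia will be available from this very pairing. Any lag due to 1021 will apply to both the pilot and the specimens, so it belongs in your estimate. Please go ahead as planned, and request a slot for the day after inoculation on which primordia are most plentiful.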